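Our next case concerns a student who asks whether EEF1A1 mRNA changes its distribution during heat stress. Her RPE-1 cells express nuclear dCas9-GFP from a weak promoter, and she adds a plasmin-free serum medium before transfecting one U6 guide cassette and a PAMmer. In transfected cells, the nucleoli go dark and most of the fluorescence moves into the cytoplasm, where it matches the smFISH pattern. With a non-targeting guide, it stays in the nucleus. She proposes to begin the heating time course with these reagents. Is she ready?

Yes, she is. You may remember that one cassette sometimes fails to keep up with dCas9, especially when CMV drives the protein. You would then see glowing nucleoli and little specific cytoplasmic label, and you would move to three to six cassettes and try to express less protein.

Now consider what she sees. Her nucleoli empty, and the label leaves the nucleus only with the targeting guide. Her modest amount of dCas9 evidently has enough guide. What counts is the balance between the two, and a single cassette can achieve it. Building an array would cost time without addressing any fault.

She should therefore begin about 24 hours after transfection and follow heated and unheated dishes with the same exposure. In around 100 transfected cells per condition, she should subtract background from the mean cytoplasmic and nuclear intensities, divide the first by the second, and score any granules. She must heat the non-targeting control too, because stress can move proteins independently of their targets. Finally, she should verify that labeling itself does not alter EEF1A1 RNA or protein abundance.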